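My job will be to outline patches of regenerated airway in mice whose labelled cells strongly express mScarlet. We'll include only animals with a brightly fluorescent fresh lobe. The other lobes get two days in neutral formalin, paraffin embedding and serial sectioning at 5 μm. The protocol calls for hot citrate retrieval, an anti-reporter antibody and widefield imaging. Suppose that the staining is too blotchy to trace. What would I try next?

Most people would suspect poor expression, but the bright fresh lobe answers that.

What strikes me is that we're detecting indirectly something that makes its own signal, purely because preparation is supposed to wipe that signal out. Such suppositions can fail when there is a lot to start with, or when it's held in place. Short DNA, for example, stays with mildly fixed p53 protein in cold detergent gels that ought to strip it off, though nobody knows how.

My cells might likewise reach the slide with enough working mScarlet to stand out. The stained slides wouldn't reliably tell me, since hot retrieval may finish it off. I could spend weeks adjusting antibodies, or give up on usable blocks.

Strongly expressed mScarlet and TagGFP2 can still be seen after this fixation and embedding, so I'd take an untouched section, melt the wax, give it two 3-minute xylene changes, rehydrate and mount with DAPI. I'd image promptly against reporter-negative lung at the same exposure, distrusting anything that glows both red and green. Other labs have mixed luck, so I must check our own material. In fact, I'll try this first on a known positive, and keep the adjacent section for immunostaining, to confirm the outlines or to fall back on if they're too faint.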